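Most contacts with guanine survive in the traditional mutant meant to stop the bacterial stress signal ppGpp binding at Site 1 of RNA polymerase. The mutant tolerates DNA damage fairly well, possibly through leftover binding, so the site's importance is underestimated. Any unverified "off" state may retain enough function to mislead.

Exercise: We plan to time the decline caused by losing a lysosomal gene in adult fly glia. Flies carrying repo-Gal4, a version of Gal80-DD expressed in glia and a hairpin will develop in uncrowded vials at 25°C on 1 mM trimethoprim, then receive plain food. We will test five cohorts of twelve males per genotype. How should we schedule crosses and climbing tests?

Solution: The schedule assumes that knockdown starts at drug withdrawal. Like the polymerase mutation, however, Gal80-DD is being trusted to abolish something that it may only weaken. If developing glia experience RNAi, the damage has a head start and adult decline will look too fast.

With neuronal nSyb-Gal4, trimethoprim at 25°C gives only partial repression, and flies can eclose impaired. For glia this is a suspicion, so first score larval lysosomal defects at 18°C and 25°C, with and without drug. Reporters and eclosion rates are insufficient. Provisionally, set crosses three weeks ahead at 18°C on 1 mM trimethoprim, and shift to plain food at 25°C at eclosion. Test climbing on day 1, when it should match controls, and weekly thereafter.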